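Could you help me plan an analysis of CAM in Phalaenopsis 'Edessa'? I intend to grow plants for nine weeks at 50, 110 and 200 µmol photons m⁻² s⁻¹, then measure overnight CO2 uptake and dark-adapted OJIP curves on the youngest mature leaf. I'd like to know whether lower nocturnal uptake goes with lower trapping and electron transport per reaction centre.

Settle how robust the fluxes are before relating them to CO2. Their equations leave out connectivity, or excitation exchange between PSII units, and its estimate could be around 1.5 times as high in your dimmest plants as in your brightest. Correction can lift their trapping above the bright group's and make the electron transport gap non-significant. That is probably because greater exchange flattens the early rise, causing more underestimation.

First, extract fluorescence at 50, 100 and 300 µs, at 2 ms (FJ) and at maximum (Fm), and work out:

W = (F100 − F50)/(FJ − F50)
WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
VJ = (FJ − F50)/(Fm − F50)
C = (WE − W)/[VJ × W × (1 − WE)]

Next, build a second flux table, multiplying every curve's values by that curve's 1 + C, and see how the multiplier varies with light.

Finally, fit the same treatment comparisons and CO2 regressions to each table. Publish both, since the corrected one has yet to be shown more accurate. Base your CAM interpretation on relationships present in both, and identify any others as conditional on the connectivity model.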